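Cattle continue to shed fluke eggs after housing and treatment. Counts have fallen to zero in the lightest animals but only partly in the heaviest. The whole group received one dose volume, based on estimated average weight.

The heavier cattle were most likely underdosed, since a dose for the average weight gives them too few mg/kg. Weigh each animal or use a weigh band, check the dosing gun against a measuring cylinder, and re-treat those underdosed at the full label rate. If you need one setting, split them into narrow weight groups and dose for the heaviest in each, because flukicides such as closantel have modest safety margins. Agree the repeat interval with your vet, and check withdrawal periods and dairy restrictions.

If eggs persist after an accurate dose, consider these causes in order:

1. Immature flukes survived and have since started laying. Albendazole, oxyclozanide and clorsulon mainly kill adults, while closantel misses flukes younger than about seven weeks. Repeat an adult-only product 10 to 12 weeks after housing.
2. Samples were taken too soon. Eggs can linger in the gall bladder after the flukes die, so resample if you tested within three weeks of treatment.
3. The flukes are resistant, particularly if you used triclabendazole. Clearance in the light animals makes this less likely, but the remedy is a different active ingredient, timed for the stages it kills.

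To separate these, run individual sedimentation counts on about ten of the shedding animals on the day of re-treatment and again 21 days later. A fall of about 95% or more supports underdosing as the original problem. A poor reduction after a verified dose, in cattle housed long enough for all flukes to be susceptible, points to resistance. A coproantigen ELISA on the same samples helps when counts are low, as they often are in cattle.

Ask the laboratory to confirm that the eggs are liver fluke, because rumen fluke eggs look similar and most flukicides leave that parasite untouched.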